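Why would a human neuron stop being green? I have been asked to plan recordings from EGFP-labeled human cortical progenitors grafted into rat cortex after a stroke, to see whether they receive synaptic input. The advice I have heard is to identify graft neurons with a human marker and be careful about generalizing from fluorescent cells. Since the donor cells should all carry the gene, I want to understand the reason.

The cause is unsettled. Differentiation may silence the transgene, though mosaic starting expression or fading unrelated to maturity would also fit. Whatever the reason, such grafts in mouse cortex contain dim or dark neurons that green-guided patching misses, judging from histology nobody tallied.

For injured rats, I'll assume neither loss nor complete labeling. I'll select STEM121 and MAP2 double-positive neurons in fixed sections with green hidden, then score native EGFP. Unless nearly all are bright, I'll attribute my input rates to EGFP-positive neurons and report the missed fraction alongside.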